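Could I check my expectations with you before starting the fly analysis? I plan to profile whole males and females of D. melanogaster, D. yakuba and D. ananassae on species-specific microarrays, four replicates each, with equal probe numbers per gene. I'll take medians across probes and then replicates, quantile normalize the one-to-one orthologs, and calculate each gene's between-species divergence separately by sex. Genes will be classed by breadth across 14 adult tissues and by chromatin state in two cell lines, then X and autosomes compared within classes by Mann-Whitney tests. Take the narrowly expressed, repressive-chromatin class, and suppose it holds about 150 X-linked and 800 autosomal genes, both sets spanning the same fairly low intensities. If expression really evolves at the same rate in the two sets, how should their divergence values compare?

With equal rates, I would expect the two sets to have about the same distribution of divergence values, with similar medians and no consistent excess on the X in either sex.

What gives me pause is the low intensity. Weak signals sit closer to background and are measured less precisely, and because divergence measures the size of a difference regardless of its sign, random error tends to increase it. Some of the apparent divergence in this class will therefore be noise. Could that make the X look faster?

For that to happen, the X-linked genes would have to be measured less precisely than the autosomal ones, for instance by being dimmer or having fewer probes. But your two sets cover the same intensities, have equal probe numbers and four replicates, and share the same arrays and normalization. Even the single X in males gives no obvious opening, since dosage compensation largely makes up for it and the signals you are comparing are similar anyway. Noise should raise both distributions by about the same amount. That could blur a real rate difference, but it will not create one when the rates are equal.

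The unequal gene counts do not favour either side. The median of 150 genes will simply be less precise than the median of 800, and the Mann-Whitney test allows for that. If you pick one gene from each set, the X-linked one should be the more divergent about half the time. Treating genes as independent, your estimate of that proportion should usually fall between roughly 0.45 and 0.55.

So the straightforward expectation holds. You should see largely overlapping distributions and a nonsignificant test, apart from the usual chance of about one in twenty per comparison at a 0.05 threshold.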